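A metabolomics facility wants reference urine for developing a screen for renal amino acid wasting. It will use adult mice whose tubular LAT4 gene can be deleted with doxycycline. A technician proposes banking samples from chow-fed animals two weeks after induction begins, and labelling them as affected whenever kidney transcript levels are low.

Why might these references look healthy? LAT4 protein outlives its mRNA in long-lived tubular cells. Expect roughly two thirds to remain in cortex at two weeks.

How should the urine be produced? Wait five weeks, boost doxycycline on days 28–30, and feed 40% casein for the final week to strain spare transport capacity. Keep matched controls and normal-diet groups.

What justifies labelling a sample as affected? Normalized LAT4 signal in the donor's cortical membranes, blotted apart from medulla, should be about 90% below controls. Check each donor, because evidence for the schedule is limited.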